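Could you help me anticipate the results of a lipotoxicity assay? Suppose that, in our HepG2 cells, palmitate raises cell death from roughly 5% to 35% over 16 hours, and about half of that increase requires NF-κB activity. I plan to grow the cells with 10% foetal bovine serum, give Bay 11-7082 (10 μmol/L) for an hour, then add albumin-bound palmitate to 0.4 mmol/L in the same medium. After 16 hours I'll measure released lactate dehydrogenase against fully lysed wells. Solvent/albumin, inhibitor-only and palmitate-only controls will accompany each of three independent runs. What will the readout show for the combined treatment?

Palmitate adds about 30 percentage points of death to your 5% baseline. If half of that increase requires NF-κB, effective inhibition should remove about 15 points and leave the other 15.

The prediction depends on whether one dose of Bay 11-7082 can cover 16 hours, since the free compound is gradually consumed by thiols in cells and serum. However, it modifies its targets covalently, so inhibition outlasts the free drug and recovery depends largely on making new protein. Your 10 μmol/L is a usual working concentration in serum-containing medium, the hour of pretreatment establishes the block before palmitate arrives, and you are not washing it out. To erase the protection, signalling would have to recover early enough to drive the full amount of membrane rupture by harvest. Some late recovery would more plausibly cost only a few points.

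With the inhibitor-only wells near baseline, expect the combined treatment to release roughly 20% of total lactate dehydrogenase, clearly below the 35% with palmitate alone and still above the 5% control.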